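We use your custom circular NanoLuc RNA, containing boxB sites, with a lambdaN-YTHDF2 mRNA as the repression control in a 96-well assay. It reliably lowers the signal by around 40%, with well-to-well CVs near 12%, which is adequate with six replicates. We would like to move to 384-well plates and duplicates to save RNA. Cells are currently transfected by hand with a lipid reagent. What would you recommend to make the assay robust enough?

I would first try a stronger control, lambdaN-CNOT7 or lambdaN-DCP1A mRNA, because your narrow window is the main limit. YTHDF2 is a modest repressor, whereas these can cut a circle's output by around 90% when tethered, even though it has no tail or cap. Tether and IRES may matter, so compare them in your 96-well assay and check that a circle without boxB sites is spared.

Then move to 384-well plates but keep four to six replicates at first. Each well needs about a quarter of the RNA, so you still save most of it. With YTHDF2, duplicates would need CVs near 7% to match your present precision, and hand transfection usually gets noisier in smaller wells.

1. Transfect in bulk. Mix each batch of complexes with suspended cells, then dispense 30 to 40 µL per well, starting around 5,000 cells and 10 to 25 ng total RNA. Prepare controls as separate, duplicate mixes to reveal variation between complexes.
2. Include firefly mRNA without boxB sites in the same complexes and use a dual readout, since the ratio cancels much of the delivery noise.
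3. Widen the window. Try regulator to reporter molar ratios of 1, 3 and 10, holding total RNA constant with filler, and read at 24 and 48 hours. If repression stays near 40%, deliver the regulator four to six hours earlier.
4. Use white plates, fill the outer wells with medium, and equilibrate to room temperature before reading.

Validate with half a plate each of your best repressor and lambdaN alone on three days. Your current Z′ is below zero, and screening calls for about 0.5, which needs roughly 80% repression at 10% CV. If you fall short, or need to resolve weak effects in your samples, stay with four or more replicates.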